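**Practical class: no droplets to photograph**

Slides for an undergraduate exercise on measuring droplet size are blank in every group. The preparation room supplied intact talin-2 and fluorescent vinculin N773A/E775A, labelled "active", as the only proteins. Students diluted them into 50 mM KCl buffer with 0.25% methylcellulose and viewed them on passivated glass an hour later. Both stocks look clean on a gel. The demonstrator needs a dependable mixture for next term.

**Likely cause:** The supplied vinculin is only partly released. Its mutations weaken one of two head–tail contacts, and the other prevents condensation with closed talin-2.

**Remedy:** Prepare full-length vinculin with five substitutions: N773A and E775A in the head, and K944Q, R945Q and K1061Q in the tail. Do not economise with the talin-binding D1 fragment, which also gives no droplets.

**Before class:** Titrate equimolar mixtures, trying 1 to 6 µM first, and look for spheres that fuse. Keep the present buffer, since the requirement may differ under other conditions.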